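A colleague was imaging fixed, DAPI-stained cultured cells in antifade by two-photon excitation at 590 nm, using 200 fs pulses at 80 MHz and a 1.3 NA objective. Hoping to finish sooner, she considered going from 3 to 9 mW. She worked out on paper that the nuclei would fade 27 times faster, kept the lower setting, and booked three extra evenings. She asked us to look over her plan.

Measure bleaching per detected photon before booking those evenings. On fresh fields at three or more powers, divide the fading rate per frame by the signal per frame, then choose the fastest acceptable setting. Her 27 assumes cubic bleaching, whereas mounted DAPI here should have an exponent above 1 but at most 2, against about 1.7 for signal. Tripling power should mean 3–9 times faster fading, up to sixfold fewer frames, and similar bleaching per finished image. The evidence is limited, and saturation above roughly 7 mW could nearly double that cost.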